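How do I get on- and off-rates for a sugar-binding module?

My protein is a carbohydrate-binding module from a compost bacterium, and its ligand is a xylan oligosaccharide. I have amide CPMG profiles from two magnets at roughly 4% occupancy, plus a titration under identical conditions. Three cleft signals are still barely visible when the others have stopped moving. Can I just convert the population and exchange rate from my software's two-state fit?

A direct conversion could make Kd much too large and kon much too small. Your missing cleft intensity suggests that the sugar moves among bound poses, giving the complex a high R2. Software that ties bound R2 to free R2 lowers the population instead, while still returning convincing curves and shifts.

Once you have allowed for leftover free-bound broadening, take Kd from the titration's fast-exchanging peaks. With total site and sugar concentrations P and L, set S = P + L + Kd and lock the population at pB = [S − √(S² − 4PL)]/(2P).

Now untie the two R2 values for every residue and field. Run a Bloch-McConnell fit with a global kex and one |Δω| in ppm per residue. Your rates are koff = (1 − pB)kex and kon = koff/Kd. Vary Kd and the concentrations within their errors, and check that the three cleft residues receive high bound R2 values without worsening the fit.

A tenfold Kd error is possible, but the evidence is limited and concerns peptides. Test your case by comparing the ordinary fit's Kd, (1 − pB)(L/pB − P), with the titration, and quote koff from both fits.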